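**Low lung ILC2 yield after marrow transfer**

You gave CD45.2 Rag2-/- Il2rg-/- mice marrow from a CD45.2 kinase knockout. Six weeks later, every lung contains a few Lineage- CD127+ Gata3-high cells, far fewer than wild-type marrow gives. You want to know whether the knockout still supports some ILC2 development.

These cells could all be the host's. This strain can retain immature lung cells with that phenotype, and CD45.2 cannot separate them from your graft. They lack ST2 and CD25, so add both stains and count only double-positive cells. Set the gate against identically conditioned, untransplanted hosts: it should be essentially empty in them and well populated in wild-type recipients. Credit the knockout only with counts clearly above background. Marker-negative cells remain inconclusive until sorted and genotyped. Evidence for this background is limited and some labs see none, so measure it in your colony.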